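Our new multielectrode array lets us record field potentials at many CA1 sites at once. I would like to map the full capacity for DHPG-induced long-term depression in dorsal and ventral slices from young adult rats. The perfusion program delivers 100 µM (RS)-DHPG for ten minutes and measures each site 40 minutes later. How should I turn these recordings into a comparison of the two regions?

A map made now would understate capacity roughly twofold and mix it with regional sensitivity. Whatever the electrodes, 100 µM sits near the EC50, which is approximately 120 µM dorsally and 70 µM ventrally.

Build the map at 1 mM instead. Run separate slices with vehicle, 10, 30, 100 and 300 µM, plus 3 mM dorsally, then compare fitted Hill maxima, averaging electrodes within slices. These values are provisional, so confirm that each region's two highest concentrations agree and that combined mGlu1 and mGlu5 blockade prevents the depression.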